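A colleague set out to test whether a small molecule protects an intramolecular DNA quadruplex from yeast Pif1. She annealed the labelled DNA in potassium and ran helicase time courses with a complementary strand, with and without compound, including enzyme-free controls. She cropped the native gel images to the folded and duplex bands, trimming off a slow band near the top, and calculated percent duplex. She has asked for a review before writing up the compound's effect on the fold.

Restore the full images and judge protection from the intramolecular band's share of each lane. The trimmed band may be intermolecular quadruplex. If Pif1 draws its product from that pool, a compound could suppress duplex formation even though the intramolecular fold was never being opened. Subtracting controls would leave that mistake intact.

Check that the slow band occurs in DNA alone and weakens when lithium replaces potassium during annealing. Then total all DNA bands per lane and plot each as a fraction of that total. From the intramolecular fraction m, compute U(t) = 1 − m(t)/m(0) for every condition.

A claim of protection needs two reproducible findings. Pif1 must lower m beyond the enzyme-free control, and the compound must reduce that loss. Direct inhibition of the enzyme would still need excluding. If m is constant without compound, there is no detectable unfolding to prevent.

The evidence for this selectivity is limited and comes from RNA. Pif1 may well open both DNA forms, which her uncropped lanes will let her check.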